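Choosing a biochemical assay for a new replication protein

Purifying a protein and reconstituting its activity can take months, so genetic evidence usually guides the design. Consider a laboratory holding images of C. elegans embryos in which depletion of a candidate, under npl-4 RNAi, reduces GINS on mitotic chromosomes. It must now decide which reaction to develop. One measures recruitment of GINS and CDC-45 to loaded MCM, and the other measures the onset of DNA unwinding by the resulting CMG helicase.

Conventionally, such images are read as failed assembly, and the recruitment reaction is chosen. Yet depleting an activator can produce the same images. The laboratory could spend months testing a step for which its protein is dispensable.

The defect should therefore be classified first. The candidate is depleted with NPL-4 left intact, and GINS and histone are filmed in the female pronucleus from the completion of meiosis II. Because unwinding drives rapid decondensation, either defect extends the condensed state. Its duration and the chromosome-to-nucleoplasm GINS ratio are judged against untreated embryos, assembly-defective cdc-45 RNAi embryos and activation-delayed mcm-10 mutants.

When condensation is prolonged and GINS stays bound along with CDC-45, the unwinding reaction is the better investment. When it is prolonged and GINS is absent, despite normal licensing and nuclear GINS, the recruitment reaction is appropriate, although a further activation role remains possible. Normal timing supports neither choice until incomplete depletion and redundancy have been addressed.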